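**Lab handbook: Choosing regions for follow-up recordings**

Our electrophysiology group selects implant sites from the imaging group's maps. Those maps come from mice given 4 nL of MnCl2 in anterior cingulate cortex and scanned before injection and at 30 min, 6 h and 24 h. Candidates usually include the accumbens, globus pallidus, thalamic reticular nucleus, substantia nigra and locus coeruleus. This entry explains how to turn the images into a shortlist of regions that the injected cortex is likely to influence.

Build the shortlist from both delayed scans. The 24 h map may look like the finished picture, but it can understate targets that have already faded.

1. Estimate arrival as path length divided by about 5 mm/h. Even 8 mm takes under two hours, so distance gives no reason to judge brainstem candidates on the later scan.

2. Write down the expected directions. Direct targets such as the locus coeruleus and reticular nucleus should fade as the source empties. The pallidus and nigra reticulata should keep gaining, possibly supplied by the heavily loaded striatum. An indirect route alone is not enough to predict a gain.

3. Find each injection's dark core at 30 min, because sites a millimeter apart can label different targets. Confirm that the site has faded by 24 h, since the predictions depend on this.

4. Align and intensity-normalize the scans, and place bilateral regions about 0.3 mm wide so that you sample the same tissue each time.

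5. Calculate 100 × (S(t)/S(30 min) − 1), where S is mean regional intensity. This reference discounts early diffusion.

6. Compare 6 h with 24 h in a mixed model with animal as a random effect, because the measurements are repeated within mice.

7. Report extent, meaning significant voxels divided by all voxels in the structure, separately. Intensity can fall while extent holds steady.

8. Inspect the fluid and tissue beside the locus coeruleus, because ventricular spillover can imitate axonal delivery.

9. Shortlist regions with reliable enhancement at either time, and record whether each rose or fell. Never drop one solely for being faint at 24 h.

The expected directions rest on limited evidence from male mice, and two delayed scans cannot locate a peak. Timing also cannot count synapses, since the striatum receives direct input yet its enhanced volume can keep growing. Confirm direct connections with an anatomical tracer.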